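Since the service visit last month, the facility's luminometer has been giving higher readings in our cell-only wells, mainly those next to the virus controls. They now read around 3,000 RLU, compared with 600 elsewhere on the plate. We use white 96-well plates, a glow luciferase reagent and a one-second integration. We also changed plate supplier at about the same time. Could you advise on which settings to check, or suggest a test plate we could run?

This is most likely light spilling over from the virus controls, either through more translucent plates or because the read height or aperture changed during the service.

To separate the two, take one old and one new plate. Put equal volumes of the same bright lysate plus reagent in a few isolated wells, and fill the surrounding and some distant wells with medium plus reagent. Read both, then divide the neighbors' signal above distant background by the bright well's signal. Good setups usually give around 0.1 percent or less. If only the new plate is high, change plates. If both are, suspect the reader. Without old plates, borrow another brand or use a second reader.

On the instrument, check that the plate definition matches the new plate's height, the detector sits close to the wells, and the 96-well aperture is fitted. Ask the engineer to check alignment, especially if the spill is stronger on one side, and whether crosstalk correction was reset. Changing the integration time won't help.

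If neither plate shows spill, look for virus carryover by moving lysate from the affected wells to an isolated position. Real luciferase will stay high.

Meanwhile, leave an empty column beside the virus controls or read in solid black plates. Recheck recent runs using the distant background wells, as dim samples beside bright ones may also read high.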